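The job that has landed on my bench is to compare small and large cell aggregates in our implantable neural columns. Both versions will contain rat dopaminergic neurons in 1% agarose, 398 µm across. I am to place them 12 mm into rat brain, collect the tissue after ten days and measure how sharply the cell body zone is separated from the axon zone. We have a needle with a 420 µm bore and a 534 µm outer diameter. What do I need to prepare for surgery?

My instinct is to trust the fine bore and release gently, but that isn't enough. Open needles occasionally leave these grafts with squashed aggregates and wavy axons in rat brain. The evidence is only a little descriptive histology, but I could mistake that damage for an effect of aggregate size, so I'll cover the tip. Sheathed grafts keep their zones distinct, although that hasn't come from a direct comparison.

For each sheath I need 2 cm of Isoplast 2510 tubing, 559 µm inside and 686 µm outside. I'll close one end with an electric bag sealer, trim the seal to 0.5 mm, and make three cuts in it parallel to the tubing so that it vents and breaks easily.

At surgery I'll load the graft, slip on the sheath, mount the needle on the stereotactic syringe, open the dura and descend. With the needle fixed, I'll pull the sheath up with forceps to break the seal, then withdraw both while an arm holds the plunger still. Both aggregate sizes will go in this way.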